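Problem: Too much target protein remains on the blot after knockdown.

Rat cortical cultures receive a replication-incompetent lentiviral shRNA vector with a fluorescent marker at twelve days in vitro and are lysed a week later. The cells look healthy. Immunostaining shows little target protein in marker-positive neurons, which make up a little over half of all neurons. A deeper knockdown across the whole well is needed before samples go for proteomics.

Likely cause: Untransduced neurons are supplying much of the remaining protein, so redesigning the hairpin will achieve little. Maturing neurons surround themselves with a hyaluronan mesh whose pores can be narrower than the vector. Polybrene is a poor remedy because it is toxic to neurons.

Remedy: Digest the mesh during transduction.

1. Make fresh bovine testicular hyaluronidase at 90 U/mL in complete medium, and warm it.
2. For a 450 µL well, retain 300 µL of conditioned medium minus the vector volume.
3. Add 150 µL of enzyme, follow with vector, and rock gently. Do not exceed this final 30 U/mL, as tenfold more kills most cells.
4. Wait at least 48 hours before feeding, and harvest seven days after transduction.

Verification: Confirm that more NeuN-positive cells carry the marker and that death has not risen, then repeat the blot. Treat control-hairpin wells identically. Hyaluronan affects neurites and synapses, so compare control samples with and without enzyme, and lower or drop it if your proteins of interest shift. Avoid digestion if you need intact perineuronal nets.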